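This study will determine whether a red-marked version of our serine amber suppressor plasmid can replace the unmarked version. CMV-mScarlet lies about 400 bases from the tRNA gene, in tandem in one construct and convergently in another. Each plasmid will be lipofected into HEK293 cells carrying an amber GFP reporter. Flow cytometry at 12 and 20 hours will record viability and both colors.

The primary outcome will be the GFP-positive percentage of all live cells, relative to the unmarked plasmid, with copies matched and mass balanced by promoterless DNA. Marker-only wells will define background.

Red fraction and GFP brightness will not determine acceptance, because both can remain normal while an adjacent Pol II cassette sharply curtails Pol III activity. We anticipate severalfold fewer positives in either orientation, possibly under 2% at 20 hours, although prior evidence is slim. If that loss appears, we will co-transfect mScarlet separately and verify that readthrough recovers.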